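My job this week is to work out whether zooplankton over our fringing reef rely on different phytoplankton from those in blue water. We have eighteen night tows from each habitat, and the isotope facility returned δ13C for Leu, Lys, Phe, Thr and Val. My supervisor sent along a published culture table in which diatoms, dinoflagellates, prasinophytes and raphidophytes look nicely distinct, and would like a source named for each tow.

Those distinct clusters were drawn with six amino acids, and I have five. Had Lys been the absentee, I'd expect four usable groups. But I'm missing Ile, which keeps diatoms apart from prasinophytes. If reef animals lean on the former and blue-water animals on the latter, simply matching columns could erase our answer.

First I'll ask whether the facility can recover Ile from the chromatograms or rerun the extracts. Meanwhile I'll fit two linear discriminant models to the cultures, one with six amino acids and one with my five. Each time I'll subtract every sample's mean over that particular panel and discard one redundant centred column. The tows must be centred to match.

I need the leave-one-out counts of diatoms called prasinophytes and the reverse, because good results for the other algae could flatter the overall score. The overlap is known from just one library, so this check matters.

If the pair merges and Ile is unrecoverable, I'll use a combined label and compare the habitats directly on centred Phe, Thr and Lys.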